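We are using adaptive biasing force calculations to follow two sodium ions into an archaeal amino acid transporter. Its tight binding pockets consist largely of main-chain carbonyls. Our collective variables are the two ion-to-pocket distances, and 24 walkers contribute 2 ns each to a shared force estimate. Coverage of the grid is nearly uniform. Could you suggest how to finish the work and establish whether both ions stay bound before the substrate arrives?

Your mean forces are right only if the unbiased motions equilibrate within each bin, and uniform coverage does not establish that. A pocket residue's carbonyl may be coupled to a slowly turning side chain that has no contact with sodium. Pooling short walkers then averages different landscapes with the wrong weights, potentially flattening the two-ion well.

1. Inspect side-chain angles by walker and bin, including residues that supply only a carbonyl. Pick out infrequent transitions and shifts that accompany binding. This coupling is not established for your protein, so the choice must come from these records.
2. For each rotamer of a candidate, launch a fresh calculation with the same torsional restraint on all walkers. Never share force estimates between rotamers.
3. Make that angle the collective variable while keeping the pockets vacant, singly filled or doubly filled. Require matching profiles from different starting rotamers.
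4. Confirm that any rotamer that deepens the two-ion well also gains population when both ions are present.

Present each landscape as conditional on its rotamer, and do not compare their absolute heights.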